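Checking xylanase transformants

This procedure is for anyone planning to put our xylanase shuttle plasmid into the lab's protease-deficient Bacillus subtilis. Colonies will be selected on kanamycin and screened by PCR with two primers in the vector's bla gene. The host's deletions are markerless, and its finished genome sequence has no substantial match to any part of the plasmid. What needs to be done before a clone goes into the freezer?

The usual approach is selection followed by colony PCR, and its flaw is that a band does not reveal which DNA molecule served as template. That matters in B. subtilis hosts built by plasmid integration, which can retain E. coli vector DNA, including bla, around a chromosomal marker. Such a host can give the band on its own. A vector sharing that DNA may also recombine into the chromosome, leaving a resistant clone without free plasmid.

Our host's genome has no substantial match to this plasmid, so selection plus PCR is adequate.

1. Plate the transformation on kanamycin, and plate cells that received no DNA separately. The second plate checks that the selection stops the host from growing.
2. Restreak several colonies on kanamycin. This gives pure clones and separates them from leftover transforming DNA.
3. Lyse a little of one isolated colony from each streak. Use only a small amount, because excess cell material can inhibit PCR.
4. Run the bla PCR on these lysates, with purified plasmid, water and untransformed host in separate tubes. The plasmid shows that the reaction works, the water reveals contaminated reagents, and the host checks primer specificity.
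5. Run the products beside a size ladder. Accept clones whose band matches the plasmid control, provided that the water and host lanes are blank. If a control fails, correct the fault and repeat the reaction.
6. Grow accepted clones under selection and check xylanase activity, since carrying a gene does not guarantee useful production.

There is no need to add minipreps and digests to look for free plasmid with this pairing, which offers no substantial shared sequence for recombination. Freeze a resistant, PCR-positive, productive clone as usual.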